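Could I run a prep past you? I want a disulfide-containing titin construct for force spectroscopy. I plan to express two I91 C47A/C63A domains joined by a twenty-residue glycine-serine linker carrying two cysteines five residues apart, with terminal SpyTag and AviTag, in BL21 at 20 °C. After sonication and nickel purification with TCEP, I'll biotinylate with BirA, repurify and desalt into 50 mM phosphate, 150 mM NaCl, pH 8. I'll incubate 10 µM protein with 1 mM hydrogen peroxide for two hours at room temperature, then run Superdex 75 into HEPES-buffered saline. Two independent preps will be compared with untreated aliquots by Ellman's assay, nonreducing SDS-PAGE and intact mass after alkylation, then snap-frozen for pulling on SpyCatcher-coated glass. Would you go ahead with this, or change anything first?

The outcome depends mostly on what happens to your two linker cysteines, since C47A/C63A removes the competing ones from both domains. TCEP should keep them reduced during purification, and repurification followed by desalting should leave far too little to consume 1 mM peroxide. At pH 8, I would roughly estimate an oxidation half-life of several minutes for exposed thiols, so two hours is ample.

The resulting sulfenic acid could close the loop, attack another molecule or oxidize further. A partner five residues away on a flexible chain has an effective concentration roughly in the millimolar range or higher, against 10 µM protein, so closure should comfortably beat dimerization. It should also outrun a second reaction with peroxide. Any dimers would show on the nonreducing gel and should largely separate on Superdex 75, which also removes the oxidant. Ellman's assay alone would mistake overoxidized cysteine for disulfide, but intact mass after alkylation distinguishes the closed loop from free thiols and oxygen adducts.

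Peroxide can also reach methionine, including the one in SpyTag. That reaction is much slower, and my rough estimate is 5 to 10% conversion under your conditions. It would appear as added oxygen in the mass spectrum and would more likely cost a few tethers than distort the traces. Biotin oxidation should likewise be minor. Stray nickel could promote side reactions, but desalting removes most free metal, and substantial damage would again be visible by mass.

Finally, the disulfide sits between the folded domains, so it will bear load once the linker is taut, without either domain having to unfold. Opening such a short loop should add only roughly 1 to 2 nm, which is small but follows from your design. Neither the final buffer nor standard SpyCatcher supplies a thiol that would open it prematurely.

I would go ahead as planned. I am fairly confident that the risks of dimers, overoxidation and tag damage are small, and your existing checks would reveal them before you start pulling.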